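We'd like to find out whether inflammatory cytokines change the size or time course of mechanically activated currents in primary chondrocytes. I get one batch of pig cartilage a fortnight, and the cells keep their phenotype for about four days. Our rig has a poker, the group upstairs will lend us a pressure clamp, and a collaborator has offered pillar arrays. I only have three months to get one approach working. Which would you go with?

I'd go with the poker. It's already on your rig, and whole-cell recording gives you both amplitude and decay, which matters with only about six batches to work with.

Plate sparsely on coated coverslips on isolation day, treat the next day, and record on days two and three. Start with one cytokine, such as IL-1α at 1 ng/ml for 24 to 48 hours, against vehicle from the same pig. Use a caesium-based internal, hold at -70 mV, and give 200 ms pokes in 0.5 µm increments every 10 seconds. Compare current density at matched depth, threshold, decay and the fraction responding. Measure cell diameter too, since cytokines can alter shape and mechanics.

Report the time course as poke-evoked decay, since PIEZO1 may also close as the cell relaxes under the probe, masking changes in inactivation. This varies between preparations and may not apply to chondrocytes, so check with pressure clamp before claiming that inactivation is changed or unchanged, bearing in mind that suction can miss PIEZO2.

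Spend the first batch getting reliable responses, then aim for eight to ten cells per condition per batch, interleaved and blinded, with the pig as your replicate. Pericellular matrix builds up in culture and hinders sealing, so record early and keep culture age matched.

If you can't hold cells through a poke series by the second batch, borrow the pressure clamp. Cell-attached patches are easier on small round cells, though the currents are smaller and more variable. Pillars are better for forces at matrix contacts, particularly TRPV4 responses that poking may miss, but I wouldn't try learning them in three months.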